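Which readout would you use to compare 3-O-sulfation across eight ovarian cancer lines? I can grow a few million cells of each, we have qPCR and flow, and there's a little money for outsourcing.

I'd outsource LC-MS of heparin lyase digests, since it measures the modification directly. Ask specifically for 3-O-sulfated disaccharides and lyase-resistant tetrasaccharides, ideally with isotope-labeled standards, because routine disaccharide panels miss them.

1. Confirm the input with the facility and pilot one or two lines. A few million cells may be marginal for these rare species.
2. Harvest all eight at about 80% confluence in the same medium, if they tolerate it. Wash well with PBS, scrape rather than trypsinize to retain surface heparan sulfate, and freeze at −80 °C.
3. Send three independent cultures per line if affordable, plus a medium-only blank. Compare each species as a percentage of total heparan sulfate.
4. Run qPCR for all seven HS3ST isoforms on parallel cultures, with positive controls, to identify the likely enzymes. Transcript levels alone won't reliably rank the lines.

If the money won't stretch, screen all eight by qPCR and flow, then send the three or four most different. For flow, detach with EDTA and stain with labeled antithrombin, using 10E4 for overall heparan sulfate and heparinase-treated cells as the negative control.

Antithrombin alone is a good choice if you only care about anticoagulant-type sites, made mainly by HS3ST1 and HS3ST5. It largely misses the other isoforms' products, so a negative line could still be well 3-O-sulfated, even with no detectable HS3ST transcripts. Confirm by LC-MS before using any line as a negative control.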